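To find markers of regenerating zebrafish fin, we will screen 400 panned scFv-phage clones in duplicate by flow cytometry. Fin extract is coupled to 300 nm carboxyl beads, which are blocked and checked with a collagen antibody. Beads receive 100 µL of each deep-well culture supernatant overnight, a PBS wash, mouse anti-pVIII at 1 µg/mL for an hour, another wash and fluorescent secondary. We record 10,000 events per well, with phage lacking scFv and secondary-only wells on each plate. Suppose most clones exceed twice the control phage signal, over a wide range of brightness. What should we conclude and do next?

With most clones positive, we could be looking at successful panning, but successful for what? Before assigning any target, we should ask how a clone differs from our control apart from its scFv. Phage yield varies widely between deep wells, and anti-pVIII detects stuck particles as readily as specifically bound ones. Our positives might largely be good producers, so they remain unproven.

More washing sounds like the answer, and it took experiments, so far limited, to suggest a different one. PBS washes can leave high background near 10¹⁰ phage per mL, whereas adding the primary before removing free phage tends to keep it flat. Competition for excess antibody is only a suggested explanation, and the benefit may not transfer to our beads.

We will therefore add anti-pVIII directly to the bead and phage mixture, wash afterwards, and compare this with our current method on control phage spanning 10⁸ to 10¹⁰ per mL. Since real positives could also dim, we will include a known binder if we have one. The steadier method will be used to rescreen all 400, with hits treated as candidates for tissue staining.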